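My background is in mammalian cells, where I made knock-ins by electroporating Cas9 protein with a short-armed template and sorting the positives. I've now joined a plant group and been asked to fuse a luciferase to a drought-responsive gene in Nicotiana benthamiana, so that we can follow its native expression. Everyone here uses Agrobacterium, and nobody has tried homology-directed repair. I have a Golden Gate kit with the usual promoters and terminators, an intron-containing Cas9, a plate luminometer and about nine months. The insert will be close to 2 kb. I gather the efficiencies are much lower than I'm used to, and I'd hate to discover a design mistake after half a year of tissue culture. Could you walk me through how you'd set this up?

I'd use Agrobacterium to deliver Cas9, one guide and the donor, and compare donor designs in leaves first. With a basic donor, expect knock-ins in around one percent of shoots or fewer. Nine months should allow primary plants, and perhaps their progeny.

Start by sequencing the locus in your own line. N. benthamiana is allotetraploid, so pick the homeolog that responds best to drought. Test three or four guides near its stop codon by leaf infiltration, reading amplicons after three to five days.

Replace the stop with a short linker and luciferase, keeping the native 3' UTR. Use arms of 500 to 1,000 bp, and destroy the guide site in the donor. Firefly luciferase suits drought time courses because it turns over quickly. NanoLuc is brighter and only about 500 bp, but its stability blurs declines.

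Build three donors, each flanked as a whole by guide sites: promoterless, U6 outside the left arm reading forward, and U6 outside the right arm reading backward. U6 can raise knock-in severalfold even with a 2-kb insert, perhaps by opening the duplex, but may work from only one end. The better end may vary by locus, so test both, or choose the right if you can't. Also try the promoterless donor on a geminiviral replicon, such as bean yellow dwarf virus, which amplifies the template.

The mistake to avoid is a donor that glows without integrating. Put no promoter or terminator between the arms, keep the gene's own promoter and start codon out of the left arm, and put an intron in luciferase to block bacterial expression. Before tissue culture, infiltrate each construct with and without the guide, read at two days, and advance the best across three experiments. Guide-dependent light is encouraging, but confirm it by junction PCR. Separately, test a conventionally expressed fusion to check that it's active.

Aim to transform several hundred leaf explants by month three, in staggered batches, with selection on the T-DNA outside the donor or replicon. Screen callus pieces in the luminometer, adding ABA if it induces your gene, and regenerate positives. Check both junctions with primers outside the arms, including wild-type DNA spiked with donor as an artefact control. Then sequence across the insertion, self the plants and segregate away Cas9.

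If replicons hinder regeneration, use your best guide-flanked donor. Your RNP approach can work in protoplasts, but needs someone skilled at regenerating them. Make ordinary promoter-luciferase lines in parallel, so you'll have a usable reporter either way.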